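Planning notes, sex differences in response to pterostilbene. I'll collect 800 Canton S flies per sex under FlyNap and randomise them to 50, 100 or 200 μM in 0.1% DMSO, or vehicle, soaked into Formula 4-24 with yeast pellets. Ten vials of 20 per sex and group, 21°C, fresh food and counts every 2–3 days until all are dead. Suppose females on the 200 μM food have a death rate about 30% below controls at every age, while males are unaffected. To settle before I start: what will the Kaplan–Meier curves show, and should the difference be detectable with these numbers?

A benefit confined to females is also what mild dietary restriction could produce, since female flies usually respond to it more strongly. Could pterostilbene simply put them off their food? At 200 μM it is only about 50 mg per litre, and the yeast pellets remain available, so a large drop in intake seems unlikely. More to the point, a 30% lower death rate gives the same curves and the same power whatever causes it. Intake would bear on a later claim about mechanism, but it does not alter this forecast.

The female curves will start together, separate as deaths accumulate, and meet again at zero, with the 200 μM curve lying to the right. With a hazard ratio of 0.7, treated survival equals control survival raised to the power 0.7. About 62% of treated females will therefore be alive at the control median, and 20% when controls are down to 10%. The male curves will overlap apart from sampling noise.

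The gain in lifespan will be much less than 30%, because mortality climbs steeply with age. If it doubles roughly every 7–10 days, the median moves by about half a doubling time, or roughly 4–5 days. Counts every 2–3 days are frequent enough for the log-rank test to pick this up.

With 200 females per group followed to death, the standard error of the log hazard ratio is about 0.10, against an effect of 0.36. That gives roughly 95% power at a two-sided 5% level, or a little over 80% after correcting for six dose comparisons. Variation between vials will trim these figures, so I'll include vial in the Cox model. The sex-by-treatment interaction, which is the direct test of a sex difference, has lower power, at roughly 70%.

The female effect should be detectable with the numbers planned.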